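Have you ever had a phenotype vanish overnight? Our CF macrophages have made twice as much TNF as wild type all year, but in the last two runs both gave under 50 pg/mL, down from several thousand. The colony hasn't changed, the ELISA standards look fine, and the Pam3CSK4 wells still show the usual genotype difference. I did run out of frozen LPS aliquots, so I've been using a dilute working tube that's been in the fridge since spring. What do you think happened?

Your working LPS has almost certainly lost its potency. Dilute LPS sticks to tube walls and aggregates, so after months in the fridge you may be delivering a small fraction of the intended dose. Pam3CSK4 signals through TLR2 and still gives the genotype difference, so your cells, ELISA and phenotype all look intact.

Get a fresh vial of the same serotype and purity grade, ideally the same lot. Grade matters because standard preparations can also stimulate TLR2, whereas ultrapure ones shouldn't. Reconstitute in endotoxin-free water as the supplier directs, usually at 1 to 5 mg/mL, and vortex thoroughly. A neighbor's recently proven aliquot will do for a quick test.

Next run, compare old and fresh LPS at 1, 10 and 100 ng/mL on both genotypes, with medium-only and Pam3CSK4 wells, and collect at your usual time. Put a saved supernatant from a good run on the ELISA if you have one. If fresh LPS brings TNF back into the thousands, discard the old tube and record those two runs as failed stimulations. Review any earlier experiments that used it too, since the dose may have been slipping.

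If fresh LPS also fails, check whether the serum lot or concentration changed, or whether you've started stimulating without serum. Low-dose LPS responses depend heavily on the LPS-binding protein and soluble CD14 it supplies, so retry with 5 to 10% of a proven lot. Make sure no polymyxin B has entered the medium, either. Only after that would I stain for surface TLR4/MD-2 and CD14 and start again with fresh marrow.

Freeze the new stock at -20°C in concentrated, single-use aliquots in low-binding tubes, vortex well after thawing, and make dilutions on the day. If you've had to change lots, use that dose curve to match your old wild-type response, because a saturating dose could hide a twofold difference.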